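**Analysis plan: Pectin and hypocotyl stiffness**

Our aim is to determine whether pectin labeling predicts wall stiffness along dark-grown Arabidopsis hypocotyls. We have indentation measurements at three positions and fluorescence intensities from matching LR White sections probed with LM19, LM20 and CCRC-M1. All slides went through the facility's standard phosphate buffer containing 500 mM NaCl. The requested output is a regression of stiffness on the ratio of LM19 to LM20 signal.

Ordinarily we would regress on the existing ratios, but LM antibodies can bind erratically at this salt concentration, even when CCRC-M1 works. Unequal losses would not cancel in a ratio.

Because the evidence is anecdotal, we will first label neighboring sections using 100 versus 500 mM NaCl for all washes and the anti-rat secondary dilution. Everything else will stay constant, with positive tissue and no-primary controls in each buffer. If specific labeling improves, we will repeat all LM labeling at 100 mM and fit only those ratios. CCRC-M1 will remain at 500 mM.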